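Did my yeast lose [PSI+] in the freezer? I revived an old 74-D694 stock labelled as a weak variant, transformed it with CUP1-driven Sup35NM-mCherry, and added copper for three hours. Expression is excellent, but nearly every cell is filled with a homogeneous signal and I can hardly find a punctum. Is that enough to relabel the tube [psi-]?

No, keep the label for now. What you describe is also the usual appearance of [PSI+] yeast expressing that particular fusion. Proteolysis probably frees mCherry-containing fragments that stay soluble and bright, so excellent signal need not mean intact reporter.

Retransform with Sup35NM-GFP, or Sup35NM-TagRFP-T if you prefer red. Borrow a confirmed [PSI+] strain and a [psi-][pin-] strain, and give them the identical construct and short copper treatment. A lack of puncta in your stock becomes meaningful only when the confirmed positive has obvious puncta beside it.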